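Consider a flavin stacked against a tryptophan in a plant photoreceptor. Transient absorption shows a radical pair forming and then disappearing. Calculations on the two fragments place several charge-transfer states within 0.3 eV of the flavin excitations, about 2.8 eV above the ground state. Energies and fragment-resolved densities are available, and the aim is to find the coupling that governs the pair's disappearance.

Use multistate fragment charge difference, with the ground state included. The reason lies in how computed states are formed.

Each adiabatic state is a mixture of charge-localized states. In the localized basis, the donor-minus-acceptor charge matrix Δq is diagonal, with values near 0 or ±2. Diagonalizing Δq therefore undoes the mixing between neutral and transferred charge. For two states, one rotation gives

|V| = |ΔE Δq₁₂| / √[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²].

When flavin excitations also contribute to Δq₁₂, this rotation mistakes their contribution for coupling and scales it by ΔE. A stray 0.04 e, with a denominator of 1.6, would produce 70 meV here. Thus even fairly pure states can have recombination couplings exaggerated 30- to 100-fold. Separation, with its small gaps, changes by up to about threefold in either direction.

To undo all the mixing together, find U that diagonalizes the full Δq, and form H′ = UᵀEU from the diagonal energy matrix E. Charge cannot distinguish states within the neutral or charge-transfer blocks, so rediagonalize H′ inside each. The remaining interblock elements are the couplings.

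Evidence across laboratories is uneven, so enlarge the state set until the values stabilize and compare them with pairwise ones.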